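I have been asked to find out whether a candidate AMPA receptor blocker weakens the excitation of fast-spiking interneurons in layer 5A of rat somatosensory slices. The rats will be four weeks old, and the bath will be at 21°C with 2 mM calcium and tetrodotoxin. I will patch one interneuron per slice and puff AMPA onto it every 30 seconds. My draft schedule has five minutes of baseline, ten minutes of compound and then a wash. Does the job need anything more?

The layer and cell type make me think about timing. When a layer 5A pyramidal cell and a fast-spiking interneuron are patched as a pair in rat somatosensory slices, the synaptic response nearly doubles over 20–30 minutes with nothing added. An early baseline can then conceal a blocker's effect, so in that experiment I would wait for the plateau.

But that growth comes from the recorded pyramidal cell releasing more transmitter. My agonist comes out of a puffer pipette. I will neither patch nor stimulate a presynaptic cell, and the response I measure bypasses transmitter release altogether. Waiting half an hour would only use up good recording time.

So I will fix the puffer's position, pressure and pulse length, collect my ten baseline responses, and wash the compound in while watching access resistance as I always do. For each cell, I will divide the mean response at the end of the application by its baseline mean, then look for recovery during the wash. I am keeping the five-minute baseline and booking the rig.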